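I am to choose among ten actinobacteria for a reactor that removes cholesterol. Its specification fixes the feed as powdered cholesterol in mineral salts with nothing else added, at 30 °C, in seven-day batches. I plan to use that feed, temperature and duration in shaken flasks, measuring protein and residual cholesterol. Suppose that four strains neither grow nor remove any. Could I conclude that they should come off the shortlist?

These are assorted candidates facing a single condition, which usually undersells whichever would prefer another. With steroids, the danger is real. Some strains need methyl-β-cyclodextrin and others tyloxapol, unpredictably for each steroid, so calling any of the four a non-degrader would mean trying both.

But for that to spoil my choice, the condition under which a strain does better would have to be available in use. The reactor's feed is fixed, and it is the feed I am testing. A strain that thrives only with a carrier would still be of no use to us.

So yes, I could drop them. I'll run the powder screen in replicate with the usual steroid-free and uninoculated controls, extract whole cultures, and record failures as showing no detectable activity on the reactor feed.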